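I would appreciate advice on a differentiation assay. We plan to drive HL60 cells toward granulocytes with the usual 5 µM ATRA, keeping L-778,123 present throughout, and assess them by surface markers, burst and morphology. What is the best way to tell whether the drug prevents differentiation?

Expect your panel to suggest failure even though granulocytic genes are strongly induced, because continuous L-778,123 suppresses all three readouts.

On Day 3, assay ITGAM, ITGB2 and JAML by RT-qPCR, using untreated, drug-only and ATRA plus vehicle controls. Alongside, treat cells with ATRA and drug for only the first 24 hours, rinse out both, and compare on Day 3 with cells pulsed with ATRA alone. Surface markers and burst then appear, but lobes do not.

Treat nuclear shape as its own outcome, and decide from the RNA and rinsed cultures.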